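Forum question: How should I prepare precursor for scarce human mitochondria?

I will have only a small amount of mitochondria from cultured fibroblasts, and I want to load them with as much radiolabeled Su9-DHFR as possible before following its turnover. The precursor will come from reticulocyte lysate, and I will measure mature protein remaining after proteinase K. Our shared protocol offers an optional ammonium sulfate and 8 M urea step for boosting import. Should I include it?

Best answer: What catches my eye is Su9-DHFR made in reticulocyte lysate. With yeast mitochondria, that very precursor imports less well after precipitation and urea. The step sounds helpful because proteins must unfold to enter, and it does help the weak Atp5 fusion, but it could cost you signal. Those effects are known for yeast, so check your fibroblast mitochondria in a small pilot before adopting it.

Divide one translation, leave half alone and treat the other half. Match the amounts of labeled precursor going into the reactions, since recovery from the pellet may be incomplete. Import both side by side at the time and temperature you will use for loading, adding precursor last to prewarmed mitochondria. Run input lanes, digest with proteinase K, and give each form a control without membrane potential. Then compare the protected mature bands that depend on that potential.

Include the step only if the treated half delivers more. If it doesn't, or you can't spare mitochondria for the pilot, add Su9-DHFR directly from its lysate.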